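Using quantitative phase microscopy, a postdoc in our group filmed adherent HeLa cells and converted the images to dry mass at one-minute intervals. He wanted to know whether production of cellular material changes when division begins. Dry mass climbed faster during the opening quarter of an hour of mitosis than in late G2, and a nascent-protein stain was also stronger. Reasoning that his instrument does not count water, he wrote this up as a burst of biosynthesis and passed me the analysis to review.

Repeat the imaging with mitotic swelling inhibited, and confirm that the inhibitor leaves translation unchanged. Dry mass includes solutes, so any taken up during swelling can steepen the trace even while protein synthesis rises. Try 10 µM EIPA against vehicle, verifying suppressed swelling and intact G2 growth, because evidence for this control is narrow. Compare mitotic-to-G2 ratios of mass-normalised slopes, and run O-propargyl-puromycin pulses in both conditions. An excess that disappears while translation holds is swelling-associated. One that persists supports biosynthesis. If translation drops too, the test is inconclusive.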